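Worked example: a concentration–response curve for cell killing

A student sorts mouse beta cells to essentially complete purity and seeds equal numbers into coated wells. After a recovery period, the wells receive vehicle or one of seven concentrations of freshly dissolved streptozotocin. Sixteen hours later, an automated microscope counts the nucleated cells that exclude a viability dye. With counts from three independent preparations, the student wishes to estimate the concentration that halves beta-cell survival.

In intact islets, a total viability count can mislead, because streptozotocin spares non-beta cells only over a narrow dose range and can kill nearly everything above it. Each population then needs its own count. Here the wells were seeded with purified beta cells, so every cell lost is a beta cell and the usual calculation is correct. Divide each living count by the mean vehicle count for that preparation, fit a sigmoid against log concentration, and read off 50% survival. Report the estimate and its variation between preparations for these culture conditions.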